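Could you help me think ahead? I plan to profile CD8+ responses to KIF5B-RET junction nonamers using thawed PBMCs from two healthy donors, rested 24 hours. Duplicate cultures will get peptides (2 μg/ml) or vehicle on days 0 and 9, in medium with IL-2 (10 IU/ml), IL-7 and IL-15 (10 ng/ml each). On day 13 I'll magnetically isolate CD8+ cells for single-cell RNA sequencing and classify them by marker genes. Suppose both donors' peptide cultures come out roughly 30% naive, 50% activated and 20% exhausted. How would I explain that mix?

My first thought is to ask how many of these cells could actually recognise the junction. In healthy donors, cells specific for a given neoepitope should be naive and rare, roughly one per hundred thousand to one per million CD8+ cells, assuming the donor's HLA presents it. Even a thousandfold expansion would bring them to only about 0.1 to 1%. Several epitopes or unusually good priming might yield a few percent, but that is far short of the 70% labelled activated or exhausted.

What else have all the cells experienced? They have spent 13 days in IL-2, IL-7 and IL-15. Adult blood already contains many memory and effector CD8+ cells, and IL-15 in particular drives them to divide and express cytotoxic genes without antigen. These cytokines can also raise TIM-3, LAG-3 and PD-1, so marker genes may label cells exhausted without any chronic antigen exposure or loss of function. Meanwhile, IL-7 sustains naive cells. Those effects are large enough to produce the whole mix, and agreement between donors is unsurprising when they share the same medium.

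The vehicle cultures receive those cytokines too, but that background only cancels when I take the difference between conditions. It remains fully present in the peptide cultures' raw percentages. Even a difference could include bystanders responding to cytokines released by a few specific cells.

I would therefore explain the mix mainly as the donors' existing subsets reshaped by cytokine culture, and I expect the vehicle cultures to look broadly similar. The percentages alone show neither junction recognition nor peptide-induced exhaustion. I would compare each donor with their own vehicle cultures, add paired TCR sequencing to find clones selectively expanded with peptide, and confirm specificity using HLA-matched multimers or restimulation with junction versus wild-type peptides. Only then would I interpret the states of the responding cells.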